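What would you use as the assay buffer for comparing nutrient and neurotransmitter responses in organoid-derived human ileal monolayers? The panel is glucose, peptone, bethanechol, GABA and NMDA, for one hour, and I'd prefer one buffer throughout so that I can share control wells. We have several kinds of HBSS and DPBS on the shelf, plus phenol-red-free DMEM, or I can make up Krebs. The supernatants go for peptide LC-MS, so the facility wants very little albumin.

I'd make a HEPES-buffered Krebs containing, in mM, 138 NaCl, 4.5 KCl, 4.2 NaHCO3, 1.2 NaH2PO4, 2.6 CaCl2, 1.2 MgCl2, 10 HEPES and 1 glucose, at pH 7.4. Add 0.001% fatty-acid-free BSA if the facility agrees.

1. Keep the magnesium, including in washes. Primary crypt cultures can lift without it, and your monolayers might too. It does block NMDA receptors at resting potential, so a negative result is inconclusive. To follow that up, try 0.6, 0.3 and 0.1 mM on spare wells for the full assay, then use the lowest that preserves attachment and normal secretion, with matched controls and an AP5 condition.
2. Include 10 µM glycine throughout as the NMDA co-agonist, so controls can still be shared.
3. Wash three times, settle for 30 minutes, then stimulate at 37°C in air. Start with 10 mM glucose, 5 mg/ml peptone and 100 µM each of bethanechol, GABA and NMDA, checking the pH. Use 10 µM each of forskolin and IBMX as the positive control.
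4. Collect into cold low-binding tubes, spin, acidify and freeze. Send a cell-free peptone sample first, spiked with peptide standards, since peptone can swamp the LC-MS.

HBSS with calcium, magnesium and added HEPES is a reasonable shortcut, but its 5.6 mM glucose will blunt your glucose comparison. I'd skip DMEM, whose amino acids stimulate secretion, and DPBS, which lacks bicarbonate.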